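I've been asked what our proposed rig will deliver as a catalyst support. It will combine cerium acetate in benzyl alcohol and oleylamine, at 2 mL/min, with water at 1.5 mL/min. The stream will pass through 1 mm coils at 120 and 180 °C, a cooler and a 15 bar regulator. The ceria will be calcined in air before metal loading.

Leftover amine covering the catalytic surface would be most people's worry, but calcination will burn that off.

What gives me pause is that we're suppressing a phase change without asking whether it does any work. A liquid expands enormously on vaporizing, and that can move material which would otherwise linger in a channel. At 15 bar our water won't boil in either coil, so the ceria gets no such push. I can't say it will clog, because pressurized operation is uncharacterized, but any output I promised could be too high.

I can make a forecast for the open design. There, freely boiling water prevents the clogging that the precursor suffers alone, probably by blowing the droplets onward. I'll remove the regulator, keep both flows, join them at an unheated tee, and fix the outlet in a vented receiver behind the hood shield. With 0.05 M precursor and 3 m per zone, I'll expect about 16 mg/min of uniform 6 nm crystals before calcination.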